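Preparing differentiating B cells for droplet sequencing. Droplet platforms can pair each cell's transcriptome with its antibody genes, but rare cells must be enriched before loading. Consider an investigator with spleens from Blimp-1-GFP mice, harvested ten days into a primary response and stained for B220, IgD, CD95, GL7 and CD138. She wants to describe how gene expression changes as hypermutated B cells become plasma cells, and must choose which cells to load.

Most people would begin by sorting GFP-positive cells from a GL7-positive germinal center gate. Because cells appear to lose GL7 while Blimp-1 rises, this cuts off the later part of the very transition under study. Omitting GL7 creates a different problem, as it admits dim, largely germline cells that are probably extrafollicular. The solution is to judge the two signals jointly.

First, select B220-positive, IgD-low, CD95-positive cells and display GL7 against GFP. Fix the detection threshold with wild-type germinal center cells. Divide the positive range, usually 1.5 to 2 logs, into dim and bright, using the concentration of CD138 on bright cells as a landmark.

Next, collect three fractions: GL7-positive dim, GL7-positive bright, and GL7-low or negative bright. Each is mutated to about the same degree as ordinary germinal center cells. Exclude GL7-negative dim cells and the B220-intermediate, CD138-positive plasma cells, which are mostly unmutated at this stage. Apply no blanket CD138 exclusion and no light or dark zone gate, since these remove wanted cells. Process the cells directly, because bright cells grow poorly on feeders.

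Droplets do not preserve index data, so refine the plasma cell border beforehand with an index-sorted pilot plate, using recorded B220, CD95 and CD138. Include the rejected fractions, follicular B cells for background error, and GFP-negative germinal center cells as a mutated reference. In sequences that are in frame and free of premature stops, assess bases with quality scores of at least 30. Mutation load is 100 times the germline mismatches divided by the bases assessed. Retain fractions in which most cells exceed background.

The evidence for this scheme is limited, particularly for GL7-negative dim cells. Mutation suggests germinal center origin without proving it or establishing antigen specificity. Other antigens, tissues or reporters need fresh checks, as do later or recall responses, when conventional plasma cells may be well mutated.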